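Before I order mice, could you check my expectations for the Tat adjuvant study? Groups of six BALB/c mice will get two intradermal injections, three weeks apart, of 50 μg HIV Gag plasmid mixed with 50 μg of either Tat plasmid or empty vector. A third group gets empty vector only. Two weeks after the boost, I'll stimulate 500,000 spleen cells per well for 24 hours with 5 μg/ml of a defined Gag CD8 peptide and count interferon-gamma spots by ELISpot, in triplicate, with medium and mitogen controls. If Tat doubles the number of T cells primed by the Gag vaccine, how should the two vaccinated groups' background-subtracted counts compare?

In an ELISpot, each spot marks a cell that secreted interferon-gamma during the stimulation. Twenty-four hours leaves little time for proliferation, so after subtracting the medium wells, the count is roughly proportional to the frequency of functional CD8 cells recognising your Gag peptide. Both vaccinated groups receive the same Gag dose and the same total DNA, which makes Tat the relevant difference between them.

I do wonder whether T cells raised against Tat could add spots, since only one group will have them. They would have to recognise this particular Gag peptide on the same MHC molecule, though, and be numerous enough to rival the real Gag response. Tat and Gag are unrelated in sequence, and you're testing one defined epitope, so that would take a very unlikely coincidence. There is no Tat in the wells to restimulate them, and any spontaneous secretion also appears in the medium control. I wouldn't add a group for that.

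So if Tat doubles the primed population, and that difference carries through the boost, the Gag plus Tat mice should give about twice the background-subtracted count of the Gag plus empty vector mice. For illustration, 150 spots per well would become about 300, or 300 versus 600 per million spleen cells. The vector-only group should sit near zero. Average each mouse's triplicates and compare the six values per group, expecting some scatter around that twofold ratio.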